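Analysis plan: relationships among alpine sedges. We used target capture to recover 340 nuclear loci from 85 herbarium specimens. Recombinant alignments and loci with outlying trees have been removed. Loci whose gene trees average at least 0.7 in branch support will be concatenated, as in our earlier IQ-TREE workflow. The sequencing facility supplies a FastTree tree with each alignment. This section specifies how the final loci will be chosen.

We will rebuild every gene tree with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Internal SH-aLRT supports, including zeros, will be averaged and divided by 100 before the 0.7 cutoff is applied. The facility's trees will not determine selection, because FastTree's SH-like supports run much higher and can admit nearly every locus where IQ-TREE would admit about half. Since the size of this gap is uncertain for plant capture data, we will plot both score distributions. We will report the program, models, cutoff and fraction retained.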